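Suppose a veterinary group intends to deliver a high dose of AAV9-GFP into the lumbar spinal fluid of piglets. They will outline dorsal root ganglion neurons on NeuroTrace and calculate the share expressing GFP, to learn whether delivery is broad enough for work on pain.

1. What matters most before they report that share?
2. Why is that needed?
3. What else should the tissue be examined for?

1. Look outside the NeuroTrace outlines in unsaturated images of the highest-expressing ganglia. Add nucleated green, unstained neurons to both counts, and keep the original share if the conclusion stands.

2. In mice, high-dose intrathecal AAV9-GFP leaves some very bright neurons without Nissl staining, so outlining alone can underestimate transduction. That has not been established in pigs, which cannot be presumed exempt.

3. Those mice also lose some neurons to satellite cell nodules. Score hematoxylin and eosin slides blind for nodules and mononuclear infiltrates. Should lesions appear, express the share relative to surviving neurons.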